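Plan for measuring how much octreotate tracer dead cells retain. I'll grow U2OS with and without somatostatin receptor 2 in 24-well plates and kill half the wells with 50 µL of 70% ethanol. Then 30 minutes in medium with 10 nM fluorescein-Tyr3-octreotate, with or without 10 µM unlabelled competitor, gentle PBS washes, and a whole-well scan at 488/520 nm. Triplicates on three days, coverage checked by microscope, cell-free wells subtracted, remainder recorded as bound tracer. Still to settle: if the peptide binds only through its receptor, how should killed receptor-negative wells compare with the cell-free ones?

If the peptide binds only through its receptor, killed receptor-negative cells should retain essentially none. But the scanner measures light, so I have to ask what else those wells contain. Cell-free wells account for plastic, residual liquid and tracer stuck to the surface, but not for fluorescence from the cells themselves.

Near-infrared autofluorescence from killed cells wouldn't matter, because I'm not scanning there. At 488/520 nm, though, flavins and other cellular material do fluoresce. Ethanol may extract some of these and alter others, but I wouldn't expect it to leave a dark monolayer, or one with the same background as live cells.

Is that large enough to matter? As a rough estimate, a cultured cell's green autofluorescence equals thousands to tens of thousands of fluorescein molecules or more. A receptor-expressing cell might retain tens to hundreds of thousands of singly labelled peptides, and probably fewer once ethanol has damaged its receptors. The background could therefore rival or exceed the dead-cell signal I want. Checking coverage tells me the cells are present, but doesn't separate their fluorescence from the tracer's.

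The competitor helps, since autofluorescence cancels between otherwise identical wells with and without it. However, the remainder that can't be displaced would look just like nonspecific tracer retention by dead cells, which is the wrong conclusion my subtraction invites.

So I expect killed receptor-negative wells to read above cell-free wells, about equally with and without competitor, even with no tracer bound. I shouldn't record that excess as bound tracer. I'll add tracer-free wells for each cell line, live and killed, and subtract those, using cell-free wells with and without tracer to check sticking to plastic. Receptor-specific binding will be the competitor-displaceable difference.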